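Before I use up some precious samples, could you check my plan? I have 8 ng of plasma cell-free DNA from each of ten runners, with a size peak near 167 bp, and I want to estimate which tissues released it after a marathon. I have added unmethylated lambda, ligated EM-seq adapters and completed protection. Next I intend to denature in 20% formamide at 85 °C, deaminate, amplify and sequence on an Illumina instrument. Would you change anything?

EM-seq reads come from strands that get through conversion with both adapters still connected. The longer the strand, the more places there are for heat to sever that connection. This is probably why nanogram inputs of 5–10 kb DNA yield less library under standard denaturation. For those samples, I would use about 67% formamide at 80 °C and add the APOBEC mix directly.

Your input is similarly small, but your fragments are only about 167 bp long. Each offers a few percent as many places to break, and the modified conditions have no demonstrated advantage for short-read libraries. Keep your plan.

Take the cleaned DNA in 16 µL, mix it with 4 µL formamide and incubate for 10 minutes at 85 °C. Cool it promptly, carry out the normal deamination, and purify. Use the kit's polymerase and its recommended cycle number for your input. Once you have reads, confirm that the lambda cytosines converted, since failures would look like methylation and distort the tissue estimates. Then remove duplicates and run your tissue-of-origin analysis.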